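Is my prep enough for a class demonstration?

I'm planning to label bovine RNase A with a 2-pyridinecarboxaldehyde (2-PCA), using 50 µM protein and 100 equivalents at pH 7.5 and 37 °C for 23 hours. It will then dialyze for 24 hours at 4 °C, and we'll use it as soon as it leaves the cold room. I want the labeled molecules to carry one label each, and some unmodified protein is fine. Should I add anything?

Your protocol is enough. The time to worry is when extra 2-PCA labels stay attached through dialysis, as they do on the lysine-free cytochrome CjX183-D, leaving a mixture of singly and doubly labeled protein. You are using RNase A, on which dialysis clears the extras.

Your timing also suits it. RNase A loses more than half its label over two days at 37 °C, but little at 4 °C, and yours stays cold from cleanup until class. Label it, dialyze it and run the demonstration as planned.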